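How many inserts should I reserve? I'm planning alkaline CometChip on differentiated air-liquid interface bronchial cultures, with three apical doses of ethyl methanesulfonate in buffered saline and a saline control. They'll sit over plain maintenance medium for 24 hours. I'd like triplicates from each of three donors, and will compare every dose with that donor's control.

The count depends on whether one baseline is enough. It isn't when the control creates its own signal, as when immune cells drift outward in supposedly uniform attractant and make true migration look smaller. In cultures like yours, that trouble comes from 1 mM hydroxyurea with 10 µM cytarabine, which raises control damage, so people trapping repair need extra inserts to titrate around a quarter of that strength.

Your medium contains neither drug, and ethyl methanesulfonate gives comets without them. There is nothing to titrate. Reserve twelve inserts per donor, 36 altogether, and use the saline controls as you intended.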